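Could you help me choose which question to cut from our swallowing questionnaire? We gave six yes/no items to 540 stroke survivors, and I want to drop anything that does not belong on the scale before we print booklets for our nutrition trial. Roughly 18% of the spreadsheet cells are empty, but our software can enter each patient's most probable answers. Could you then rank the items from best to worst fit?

Leave that option off, or you may cut a sound question. Entering the most probable answer replaces a smooth response curve with a step. Even after refitting, the Q1 test, which compares observed and expected counts within score groups, will often reject a correct Rasch model. Purely accidental blanks offer no protection. Here is what I would do.

1. Fit the answers patients actually gave by marginal maximum likelihood, and take item difficulties from this fit. False rejection should be much closer to nominal, though still somewhat high.
2. Repeat Q1 on fully answered forms. Use these only to check fit, since skipping related to swallowing trouble would bias their estimates.
3. Simulate questionnaires from the fitted model and delete 18% of answers, both at random and more often at low trait levels. Rerun everything, comparing rejection rate, scalability, reliability, latent variance and difficulty spread with the undeleted versions. Evidence on the size of these effects is narrow, so this is your benchmark.
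4. Cut an item for misfit only if it fits worse than those simulations explain. You may well keep all six.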